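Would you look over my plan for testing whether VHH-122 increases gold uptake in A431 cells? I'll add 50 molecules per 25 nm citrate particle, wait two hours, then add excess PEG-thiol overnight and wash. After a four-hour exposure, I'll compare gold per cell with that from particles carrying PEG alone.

Adding the antibody first and backfilling afterward is customary, but it can leave VHH-122 undetectable on the washed gold. Equal uptake in your two groups would then say nothing about targeting. Tether it with a sulfur-terminated PEG linker, and about half will stay.

Treat VHH-122 with a 20-fold molar excess of 5 kDa OPSS-PEG-SVA in HEPES-buffered saline (pH 8.6) for a night at 4 °C. Keep your 50 molecules per particle and two-hour incubation, also at 4 °C. Backfill overnight at the same temperature with a large excess of 5 kDa methoxy-PEG-thiol, then spin and wash.

Not every lab gets the same outcome, so check the finished particles on EGFR dots beside your PEG-only control. You can try your original recipe on the same blot by splitting an adsorbed batch between PEG-thiol and Tween-20 and washing both. If both halves bind well, adsorption will do. If either fails, take the linked particles into the uptake assay once they show binding.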